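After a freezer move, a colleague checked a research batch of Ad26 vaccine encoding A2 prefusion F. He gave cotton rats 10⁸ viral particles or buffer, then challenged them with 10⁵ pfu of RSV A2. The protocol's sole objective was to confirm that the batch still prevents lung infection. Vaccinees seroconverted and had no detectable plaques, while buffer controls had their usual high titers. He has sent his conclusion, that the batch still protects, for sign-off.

The conclusion can be approved. Uniform protection is an obstacle when a study must assess enhanced disease in animals with both antibodies and lung virus. In that case, one would pair borderline vaccine doses with a B strain, as a heavier A2 inoculum rarely breaks through. His objective was protection alone, for which a matched strain and a protective dose are appropriate. The infected controls show that the challenge worked. He should report protection at the tested dose, give the assay's detection limit, and close the study.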